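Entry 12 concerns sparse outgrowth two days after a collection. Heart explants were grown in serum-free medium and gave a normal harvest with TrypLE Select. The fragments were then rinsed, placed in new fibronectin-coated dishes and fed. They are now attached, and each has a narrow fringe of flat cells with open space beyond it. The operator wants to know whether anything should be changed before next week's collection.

Repeat yields depend on an adhesive surface as well as productive tissue. When explants stay in a TrypLE-treated dish without serum, outgrowth can fail, probably because the enzyme has removed the fibronectin. Such dishes call for recoating at 10 µg/mL.

These fragments, however, are on new coating that has never been digested, and the flat cells show that it is working. A narrow fringe is reasonable after two days. Keep to the normal feeding schedule, watch the fringe widen, and harvest near confluence. No extra surface treatment is needed.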